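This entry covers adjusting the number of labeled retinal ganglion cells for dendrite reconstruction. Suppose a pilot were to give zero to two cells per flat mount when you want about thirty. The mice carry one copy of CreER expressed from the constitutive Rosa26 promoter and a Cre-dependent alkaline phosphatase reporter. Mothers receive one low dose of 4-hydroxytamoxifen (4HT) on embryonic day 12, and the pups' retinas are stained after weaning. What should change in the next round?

Check the reagents and raise the 4HT dose in the ordinary way.

Nearly blank retinas call for a different response in mice that have rtTA and a Tet-responsive CreER at Rosa26. In those animals, doxycycline begun after about embryonic day 5 labels few or no ganglion cells even with a large 4HT dose, so the start date is the first thing to examine. Here, however, a constitutive promoter drives CreER. Without Tet control, there is no doxycycline window to miss, and adding doxycycline would serve no purpose.

Work through these steps.

1. Confirm that each pup you score carries both CreER and the reporter. Exclude animals missing either allele from the dose comparison.

2. Check the stain on tissue known to express the recombined reporter. If that tissue stains poorly, fix the staining before changing the treatment.

3. Check the 4HT preparation and delivery. Verify the concentration, storage and injected volume, and make sure that the drug is properly dissolved.

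4. Run an ascending 4HT series within your approved animal protocol. Hold the injection day, route, reporter and collection age constant so that differences can be attributed to dose.

5. Include litters given vehicle alone. If they contain labeled cells, you cannot assume that every cell in the treated animals recombined after the injection.

6. Count labeled cell bodies in several retinas per dose, drawing on more than one litter. Some reporters faintly stain axon bundles without recombination, so do not score those as positive. Record whether the dendritic trees overlap.

7. Repeat the calibration if you switch reporters, because their sensitivities can differ widely.

If counts stay near zero throughout the series, return to drug delivery, the driver and the reporter. Otherwise, use the 4HT dose that comes closest to thirty cells per retina while leaving the arbors separate enough to reconstruct.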